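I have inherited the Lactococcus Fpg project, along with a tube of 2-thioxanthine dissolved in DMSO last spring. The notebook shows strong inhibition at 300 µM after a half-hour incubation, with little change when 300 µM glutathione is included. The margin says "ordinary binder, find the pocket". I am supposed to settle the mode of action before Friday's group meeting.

Pure thione should be inactive at this concentration, so I suspect the tube. DMSO can turn some into a disulfide that oxidises the zinc-bound cysteines. Equimolar glutathione may merely slow that reaction, leaving the endpoint looking much the same.

I will run LC-MS on the stock and compare it with freshly dissolved, DMSO-free reduced material. For each, I will record zinc loss over an hour using the dye PAR at 500 nm in EDTA-free buffer, then repeat both release and activity measurements with 1.5 mM TCEP. If only the old stock frees zinc, and TCEP protects, oxidation becomes my working explanation.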